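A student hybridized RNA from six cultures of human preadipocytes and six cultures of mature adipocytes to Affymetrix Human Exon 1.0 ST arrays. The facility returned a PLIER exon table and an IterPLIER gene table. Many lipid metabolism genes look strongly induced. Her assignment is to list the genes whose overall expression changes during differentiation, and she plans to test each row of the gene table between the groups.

IterPLIER gene estimates tend to show larger expression changes than PLIER exon estimates from the same arrays.

**Question 1. When does that difference cause trouble?**

It matters when one is subtracted from the other to detect splicing. In the splicing index, SI = ΔE − ΔG, the log2 gene change then outweighs the exon change. Exons appear skipped in up-regulated genes and included in down-regulated genes. Such work calls for RMA at both levels and a check that SI does not track ΔG.

**Question 2. Does it affect this assignment?**

It does not, because she is asking only about overall expression. The exon table never enters her calculation, so there is no mismatched subtraction. IterPLIER and RMA perform similarly for detecting differentially expressed genes.

**Question 3. How should she proceed?**

She should keep the gene table and follow her plan. After the usual array quality checks, she should make sure the values are on the log2 scale, run a moderated t-test for each gene, and report fold changes with false discovery rates.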